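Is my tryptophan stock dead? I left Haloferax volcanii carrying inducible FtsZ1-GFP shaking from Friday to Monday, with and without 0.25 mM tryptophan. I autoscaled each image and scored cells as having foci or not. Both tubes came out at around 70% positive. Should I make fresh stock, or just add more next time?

Friday to Monday means stationary phase, when this promoter leaks enough to put spots in most cells. Your stock may be fine, since autoscaling and yes-or-no scoring hide brightness differences.

Compare spot count, size and intensity above background at one unsaturated exposure. Expect several small uninduced spots, roughly ten times dimmer than the single induced focus, although that ratio is tentative.

Next, regrow both in their respective media for 18 hours. Uninduced spots should vanish by about hour 12. If bright foci linger, they are probably aggregates, so use less tryptophan or induce more briefly.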